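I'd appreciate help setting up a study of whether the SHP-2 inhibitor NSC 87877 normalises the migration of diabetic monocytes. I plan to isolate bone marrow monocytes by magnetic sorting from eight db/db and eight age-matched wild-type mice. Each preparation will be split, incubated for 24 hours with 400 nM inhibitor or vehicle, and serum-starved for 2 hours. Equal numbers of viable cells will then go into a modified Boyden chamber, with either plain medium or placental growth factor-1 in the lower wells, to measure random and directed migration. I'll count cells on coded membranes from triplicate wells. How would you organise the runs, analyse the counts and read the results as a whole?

Your cell budget looks workable. Each mouse needs twelve wells, so at roughly 25,000 to 50,000 cells per well you need 300,000 to 600,000 cells. Both hind limbs should give roughly a million monocytes, enough to allow for moderate overnight losses. Low-attachment plates will help recovery.

The inhibitor could slow all monocytes, which would resemble correction if diabetic cells move excessively. Your treated wild-type cells reveal this directly, however. General slowing should reduce migration by a similar proportion in both genotypes, whereas correction should preferentially change db/db cells and could restore their directed response.

Exposure matters mainly if nothing happens. Your 400 nM is near the concentration that half-inhibits the purified enzyme, and this charged compound may reach lower levels inside cells. I would keep it present during starvation and check a downstream signal, such as stimulated ERK phosphorylation, in spare cells. It also inhibits SHP-1, so attributing an effect specifically to SHP-2 would need separate confirmation.

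I would go ahead with this design. Run one or two mice of each genotype per day, with all four conditions for each mouse together, balanced well positions and a fixed migration time. Average the triplicates, giving eight biological values per genotype and condition. Fit log counts with genotype, inhibitor, growth factor and their interactions, including day as a block and mouse as a random effect. The genotype-by-inhibitor contrast in plain medium tests selective correction of random migration, and the three-way interaction tests correction of the growth factor response. Show raw counts beside chemotactic ratios, because a lower baseline alone raises the ratio.

First confirm that vehicle-treated db/db cells differ from wild type. If treatment brings both measures towards wild-type values while changing wild-type cells little, that supports normalisation, with the confidence interval on the remaining gap showing how complete it is. Proportional falls in both genotypes indicate general slowing, and no change is informative only if the drug reached its target.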